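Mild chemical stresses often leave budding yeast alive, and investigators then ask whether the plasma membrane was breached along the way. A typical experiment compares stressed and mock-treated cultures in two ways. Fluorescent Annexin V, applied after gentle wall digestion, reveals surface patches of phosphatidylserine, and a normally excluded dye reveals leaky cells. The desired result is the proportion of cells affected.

Location determines what a patch means. Unstressed yeast expose phosphatidylserine at old division sites, so counting every patch could produce a background of tens of percent. Control subtraction cannot recover wounds on cells that already stain.

Apply red Annexin V for 20 minutes, add Calcofluor white, and record both colors through the full cell depth. Chitin forms rings at bud scars and compact spots at wounds. Disregard only the patches on rings, and report the percentage of cells with any patch remaining. Lysed and uniformly labeled cells form their own category. The evidence for scar labeling is slim and comes from digested cells, so measure it in your mock sample.

Dye entry errs the other way, apparently because holes close before much dye passes. Repair needs calcium, and chelating it can turn a small stained minority into a majority. Expose undigested cells to DAPI for 15 minutes, crossing the presence or absence of stress with that of 20 mM EGTA. Heavy staining that requires both points to resealing wounds. EGTA may itself sensitize cells, and neither assay counts every cell ever damaged.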